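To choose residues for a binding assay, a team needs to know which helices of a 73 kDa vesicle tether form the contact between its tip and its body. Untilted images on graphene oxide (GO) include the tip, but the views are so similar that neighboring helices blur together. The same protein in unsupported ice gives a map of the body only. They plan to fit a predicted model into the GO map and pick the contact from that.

Locating the contact requires intact molecules seen from many directions. Each image supplies one central slice of the Fourier transform, so repeated GO views leave gaps that model fitting cannot fill.

Now suppose a fraction f of unsupported particles retains the tip. Their overall average is roughly body + f × tip, so a small f produces a tipless map even when many whole molecules are present. Lacking a support, these may lie differently.

Classification tends to spend its classes on abundant species. It follows that the team should reopen the full stack, rejects included, strip out the dominant tipless classes, and repeat 2D classification with more classes until complete views stop emerging. They should keep even small classes with secondary structure and a tip, since 3D sorting may be less accurate.

If the orientations complement GO, they can merge intact particles, remove duplicates and refine. Evidence is limited to one protein, so tip density, helix count and directional resolution need checking before choosing residues. Without complementary views, a 30–35° tilt trial comes next, despite its signal cost.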